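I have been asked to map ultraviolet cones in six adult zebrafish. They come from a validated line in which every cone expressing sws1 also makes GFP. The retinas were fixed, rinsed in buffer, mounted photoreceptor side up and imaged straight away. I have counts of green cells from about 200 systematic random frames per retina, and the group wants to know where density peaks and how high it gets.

The usual approach is to count labelled cells, which can give low densities and misplaced peaks after wholemount in situ hybridization, apparently because the processing strips off photoreceptors. With such tissue, I would use the label only to identify the cone type and count that type in a fixed, unhybridized retina.

These cones make their own label, though, and the retinas went straight from fixative and buffer to the slide. They never met that processing. I will divide each GFP count by its frame area, smooth the values and read off the peak.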